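The Canadian FRAX calculator has one yes-or-no box for previous fractures. Someone with several old breaks gets the same entry as someone with one, so the calculator understates the first person's ten-year risk of another.

Bacterial growth, followed by heat output, passes through several metabolic phases. An additive can strongly alter a late phase, or cause changes that cancel within the initial growth rate, and so seem harmless. Each summary treats unlike things as one.

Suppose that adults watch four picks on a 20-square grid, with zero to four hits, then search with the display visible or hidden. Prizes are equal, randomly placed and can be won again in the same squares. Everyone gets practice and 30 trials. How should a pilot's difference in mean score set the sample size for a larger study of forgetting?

That difference also merges cases that may behave differently, which makes a concentrated effect seem slight and widespread.

| Fractures | Bacteria | Grid search |
|---|---|---|
| Everyone marked "yes" | One growth rate | Hidden group's mean |
| People with several breaks | Strongly altered phase | People who change strategy |

The study could therefore be sized for an inflated memory effect. With the display hidden, some adults copy the entire demonstration, failures too, even when practised and clear about the rules. The reason is unknown, and no fixed correction is available.

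Classify the pilot participants first. Count as habitual copiers those who match the whole set on half or more of the trials containing a demonstrated miss. Estimate their share in each condition, and the gap with and without them. Treat that breakdown as descriptive, since hiding affects who copies, and recruit enough people to compare prevalence and detect a possibly much smaller remaining gap.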